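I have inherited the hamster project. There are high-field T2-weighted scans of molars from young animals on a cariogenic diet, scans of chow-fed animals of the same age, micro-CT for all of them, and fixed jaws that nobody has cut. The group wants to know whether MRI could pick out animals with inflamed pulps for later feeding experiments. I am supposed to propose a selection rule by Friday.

My instinct is to select anything with a bright horn under a cavity. But in young rats, healthy horns are bright too, and moderate caries looks much the same. If hamsters are similar, I would be selecting normal anatomy. The rat evidence is thin and may not transfer, so I need to map the sound hamster teeth first, saving some to test whether my rule leaves them negative.

Could I just demand a brighter peak? Probably not. In rats, advancing inflammation widens the bright area without detectably raising its maximum, and the worst tissue, at an exposure, turns dark.

So I will stage depth on micro-CT, then page through neighboring slices looking for spread beyond the normal horn or focal darkening. To quantify darkening, I will divide the pulp maximum under the lesion by the same slice's deep masseter maximum, keeping the region tight to exclude bright neighbors. I need T2 maps to confirm that muscle is stable.

Friday's rule stays provisional until we cut those jaws. Horn-only teeth remain undetermined without histology.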